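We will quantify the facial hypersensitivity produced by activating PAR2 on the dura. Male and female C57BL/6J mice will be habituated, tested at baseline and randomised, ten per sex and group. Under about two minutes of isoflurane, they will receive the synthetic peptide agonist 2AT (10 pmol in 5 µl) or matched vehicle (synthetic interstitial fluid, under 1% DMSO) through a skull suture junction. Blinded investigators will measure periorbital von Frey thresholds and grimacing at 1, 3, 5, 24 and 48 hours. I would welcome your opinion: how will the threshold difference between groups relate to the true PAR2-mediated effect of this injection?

I start by asking what the agonist group receives that the controls do not. Anaesthesia, suture puncture, injected volume, DMSO and repeated testing are shared, which leaves the peptide. Could it act through something besides PAR2? Related peptides can activate Mrgpr receptors on sensory neurons and mast cells, and vehicle would not cancel that. However, 10 pmol in 5 µl is only 2 µM before dilution over the dura. That suits a potent PAR2 agonist, whereas those off-target effects generally need roughly tens of micromolar or more. Nonspecific irritation from so little peptide seems less likely still.

Next I wonder whether the injection's own effect really cancels. If it drove control thresholds near the lowest filament, the difference would be compressed. But a small injection through a suture, leaving the dura intact, should cause only mild, transient sensitivity, and two minutes of isoflurane should have worn off by one hour. Any enhancement of PAR2 signalling by that minor trauma belongs to the effect of this particular injection anyway.

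I therefore expect the threshold difference to be a fair estimate of the true PAR2-mediated effect, without substantial bias in either direction. Thresholds should be lower with 2AT, probably most clearly over the first several hours to a day. A PAR2 knockout or antagonist would formally confirm the attribution, but I see no reason to change the design or discount its result.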